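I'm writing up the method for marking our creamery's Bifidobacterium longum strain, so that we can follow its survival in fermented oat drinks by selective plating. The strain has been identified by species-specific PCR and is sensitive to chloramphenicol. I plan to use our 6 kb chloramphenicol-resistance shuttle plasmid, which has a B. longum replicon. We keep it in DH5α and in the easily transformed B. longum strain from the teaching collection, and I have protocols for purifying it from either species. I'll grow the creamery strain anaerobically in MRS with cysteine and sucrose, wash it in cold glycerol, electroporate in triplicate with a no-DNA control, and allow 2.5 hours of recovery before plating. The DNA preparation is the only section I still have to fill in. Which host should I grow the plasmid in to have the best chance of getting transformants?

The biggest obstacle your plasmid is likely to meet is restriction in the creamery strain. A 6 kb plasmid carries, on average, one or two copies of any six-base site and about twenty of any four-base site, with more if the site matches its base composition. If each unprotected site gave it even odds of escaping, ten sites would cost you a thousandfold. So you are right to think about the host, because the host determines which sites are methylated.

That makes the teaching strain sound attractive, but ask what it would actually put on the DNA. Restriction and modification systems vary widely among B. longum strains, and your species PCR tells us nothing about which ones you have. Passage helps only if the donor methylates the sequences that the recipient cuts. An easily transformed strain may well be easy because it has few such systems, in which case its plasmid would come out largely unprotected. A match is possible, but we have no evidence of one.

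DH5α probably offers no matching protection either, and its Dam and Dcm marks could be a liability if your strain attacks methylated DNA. Nothing you have tested would reveal such an enzyme, so the useful question is what it costs to avoid the risk. It costs only a few days, because the plasmid already replicates in E. coli and strains lacking both Dam and Dcm are readily available. Removing those marks gives up little likely protection and takes away possible targets. The same argument counts against the teaching strain, whose unmatched methylation could leave the plasmid worse off than having none.

Write in dam⁻ dcm⁻ E. coli, such as JM110. Transform it with your DH5α plasmid, grow it under selection, and purify the DNA for electroporation from that culture. Unmethylated sites will still be exposed to the creamery strain's ordinary restriction enzymes, so I would expect few colonies and use a generous amount, around a microgram per pulse, eluted in water. The replicon, selection and recovery period can stay as planned. I would consider a Bifidobacterium donor only once there is evidence that its methylation suits your strain.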